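Dear student,

Whenever we try to remove a population, the few members we miss may do the work of the rest. Immunologists meet this with implants that break down by oxidation. Antibodies can clear nearly all of a mouse's neutrophils and barely slow the breakdown, yet disabling oxidant production in these and related cells essentially stops it. Possibly a trickle of new arrivals is enough. A remainder that keeps being replenished can matter far beyond its size, which brings me to your project.

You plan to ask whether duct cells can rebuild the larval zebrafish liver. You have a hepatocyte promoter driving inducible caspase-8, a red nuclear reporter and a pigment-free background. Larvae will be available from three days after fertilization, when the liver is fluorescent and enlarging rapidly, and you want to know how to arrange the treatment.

Your target is also gaining members, and a temporary treatment can only remove those susceptible at the time. Immature hepatocytes could be your newly arriving neutrophils. If they refill the liver, you will underrate the ducts. Unlike neutrophil supply, however, developmental growth subsides, so you may be able to wait it out.

Waiting works in the zebrafish pancreas. Ablating acinar cells at 5–7 days, while they are bright but still dividing fast, leaves about 6%, probably through late transgene expression, and regrowth starts early. At 7–9 days, loss is virtually complete and recovery is delayed, apparently coming from progenitors.

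For liver this is only a suspicion. Give untreated larvae 48 hours of EdU at successive ages to find when division falls, then compare ablations before and after that age. Count surviving nuclei two to four days after washout, and move the start later if EdU-positive hepatocytes are common.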